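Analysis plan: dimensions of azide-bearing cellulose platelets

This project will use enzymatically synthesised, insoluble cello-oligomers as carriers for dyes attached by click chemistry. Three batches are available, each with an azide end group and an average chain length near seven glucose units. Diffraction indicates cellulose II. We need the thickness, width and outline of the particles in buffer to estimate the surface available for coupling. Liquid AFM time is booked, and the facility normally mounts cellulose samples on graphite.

The support will be settled before any widths are analysed. Related p-nitrophenyl material forms rigid sheets on mica but appears soft, rounded and poorly tracked on graphite, at nearly the same height. A sensible thickness therefore cannot validate an area estimate. That evidence is limited and concerns another end group, so we will first image one batch on both supports, with mica as the expected choice.

For mica, we will spread 60 µL of a 4 mg/mL aqueous suspension over 1 cm² of freshly cleaved surface and air-dry it for 16 hours. After a water rinse and gentle removal of droplets with carbon dioxide, we will apply a hydrophobic border, let it set, and add 220 µL of 50 mM sodium acetate, pH 5.0. Imaging will use low-force tapping.

A support will qualify only if trace and retrace agree and outlines survive rescanning. All batches will then use that support, with several profiles taken per isolated sheet. Results will name the support and preparation, since either surface may rearrange or select particles and the effect of drying is unknown.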